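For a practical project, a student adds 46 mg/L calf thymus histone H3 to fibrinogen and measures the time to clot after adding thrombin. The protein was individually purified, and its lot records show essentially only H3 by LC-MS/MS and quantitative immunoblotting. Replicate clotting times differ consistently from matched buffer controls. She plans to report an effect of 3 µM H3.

Which detail would a histone specialist pick out? This lot was individually purified and verified as H3.

When would a thymus histone need different handling? An arginine-rich fraction such as type VIII-S would, because it can contain mainly H4 and H2 variants. That material is reported by mass as mixed core histones. Her records exclude such a mixture.

Can she keep her planned statement? Yes. Dividing 46 mg/L by 15.3 kDa gives about 3 µM, and she can attribute the effect to H3 without further composition testing.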